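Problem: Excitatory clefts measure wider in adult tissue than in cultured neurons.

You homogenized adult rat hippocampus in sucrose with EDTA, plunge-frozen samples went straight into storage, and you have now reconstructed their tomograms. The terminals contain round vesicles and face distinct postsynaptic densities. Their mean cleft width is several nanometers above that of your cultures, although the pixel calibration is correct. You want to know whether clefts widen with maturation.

Likely cause: Your average may include synaptosomes, which retain only an open patch of postsynaptic membrane. Their clefts can be about 30% wider than intact ones, roughly 40 versus 31 nm, despite normal vesicles and densities. Terminals facing a sealed compartment tend to stay near 32 nm.

Remedy:

1. Follow every postsynaptic membrane through the volume and label it sealed, open or uncertain before remeasuring.
2. Report each class separately, using the same membrane landmarks throughout.
3. Subtract the sealed mean from the open mean within each preparation. Both classes share age, buffer and imaging, so maturation cannot explain a difference that repeats.
4. Compare the sealed class with your cultures. If they agree, use it for native spacing. If both isolated classes differ from the cultures, examine buffers, tissue source and measurement settings.

If sealed terminals are scarce, freeze the supernatant from a 10-minute spin at 800 g, which contains both classes. Evidence for the widening is limited, and it may be absent after purification and return to saline, so let step 3 decide for your protocol.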